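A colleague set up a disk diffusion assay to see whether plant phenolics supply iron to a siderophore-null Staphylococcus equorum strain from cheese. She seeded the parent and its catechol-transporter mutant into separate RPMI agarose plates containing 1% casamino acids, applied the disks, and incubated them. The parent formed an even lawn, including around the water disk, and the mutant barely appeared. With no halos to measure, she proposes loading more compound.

Pour plates without casamino acids before raising the dose. This ingredient can contain catechol-like compounds that deliver iron through the transporter, feeding the parent across the whole plate and concealing halos while the mutant starves.

Compare washed cells on plates with and without the ingredient, each with and without about 20 µM FeCl₃. The active substance remains unidentified, so rely on growth: suspect it if casamino acids favor the parent and iron evens out the lawns. Confirm by complementation. If lawns need extra nutrition, use purified amino acids and validate those plates too.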